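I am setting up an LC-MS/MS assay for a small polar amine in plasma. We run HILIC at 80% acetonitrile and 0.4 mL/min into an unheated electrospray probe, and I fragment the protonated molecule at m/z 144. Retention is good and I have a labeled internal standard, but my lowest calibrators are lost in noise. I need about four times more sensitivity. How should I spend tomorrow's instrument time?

Most people would turn up the nebulizing gas. On your source, that can raise total signal while erasing m/z 144, because more gas and faster LC flow can push an amine into [M+ACN+H]⁺, its acetonitrile adduct. Your transition cannot see that ion.

1. Inject a strong standard through the column in full scan, and compare m/z 144 with 185. Flow injection can flatter the protonated ion.
2. Record both absolute intensities at several gas settings and at 0.1, 0.2 and 0.4 mL/min.
3. Increase drying gas and desolvation line temperature. If 185 still dominates, make it your precursor. If you must keep 144, lower both the nebulizing gas and LC flow.
4. Select fragments of the amine's skeleton, since 185 → 144 is a less selective solvent loss.
5. Calibrate on area ratios to the labeled standard's adduct, with source settings fixed.

A severalfold gain is plausible, but the evidence is narrow, so compare both precursors in plasma. At your required limit, confirm accuracy within ±20% and a CV of at most 20%.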